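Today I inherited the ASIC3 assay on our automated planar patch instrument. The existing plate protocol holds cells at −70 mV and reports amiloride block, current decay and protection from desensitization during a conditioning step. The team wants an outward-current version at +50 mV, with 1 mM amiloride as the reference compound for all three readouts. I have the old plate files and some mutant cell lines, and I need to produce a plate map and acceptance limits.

The routine approach would be to adjust the limit for block and copy the gating limits, assuming that gating effects arise outside the membrane field. That could make me reject good plates. Amiloride's shift of steady-state desensitization falls to roughly a fifth at positive voltage, possibly because drug leaving the outer pore no longer obstructs desensitization. Few channels open during conditioning, but that is no safeguard, as closed and desensitized channels appear to bind it too.

My priority is therefore a plate with control and drug wells at both voltages. They must share internal solution and calcium, since raising calcium sharply reduces the shift.

I will program pH 8, then 20 seconds of conditioning, then a pH 6 test, with amiloride present only during conditioning. The assigned voltage must hold throughout. Some wells will get longer conditioning to check for slow equilibration.

To resolve a shift of around 0.1 units, I need buffers every 0.05–0.1 units near the control midpoint, plus acidic ones in case protection persists. I will fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))], freeing n to allow for flattening, and compare control-minus-drug midpoints between voltages.

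Other wells will supply fractional block, decay time constants and the pH 7 to pH 6 current ratio, which largely cancels block. I expect the drug's effects on the last two to survive depolarization, but every readout gets limits from its own data.

For the mutant lines, drug-free curves come first. E79A and E423A lose the shift but already desensitize abnormally, so I cannot label them nonbinding controls. G445C in the pore is a cleaner cross-check, although it requires wild-type coexpression.

The site remains unproven, and the voltage evidence covers only two potentials with unmatched internal ions. My matched plate will show whether amiloride is a usable protection reference at +50 mV.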